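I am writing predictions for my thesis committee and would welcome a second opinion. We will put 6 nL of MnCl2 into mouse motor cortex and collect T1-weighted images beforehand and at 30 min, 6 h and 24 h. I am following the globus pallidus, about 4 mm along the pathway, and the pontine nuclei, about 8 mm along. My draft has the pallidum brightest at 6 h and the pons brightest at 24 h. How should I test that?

The usual approach orders peaks by distance, but that assumes travel is still the limiting step when you scan. At around 5 mm/h, Mn(II) could reach your pontine region within two hours. Your injection site will be nearly empty a day later, so the change you measure depends on which regions are still being supplied.

I would reverse your draft. The pontine nuclei receive cortical axons directly, so provisionally predict early enhancement followed by a fall. The pallidum lies downstream of a striatum that should be heavily loaded, so predict a continued rise. Cingulate injections behave this way, with the locus coeruleus waning while the pallidum and nigra gain, although relay transfer is only a possible explanation.

After alignment and intensity normalization, take the mean signal S in bilateral regions about 0.3 mm wide. Compute 100 × (S(t)/S(30 min) − 1), then contrast the two delays in a mixed model with a random effect for mouse.

Extending this pattern to motor cortex is a hypothesis, so verify that your source fades and your striatum loads.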